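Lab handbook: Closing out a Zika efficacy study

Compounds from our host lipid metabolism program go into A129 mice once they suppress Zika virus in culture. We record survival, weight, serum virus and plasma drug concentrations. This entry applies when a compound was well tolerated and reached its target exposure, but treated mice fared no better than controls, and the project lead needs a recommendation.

1. Hold the decision. A129 mice lack the type I interferon receptor, which even a lipid-targeting drug may need.
2. Test vehicle and nontoxic drug concentrations in infected A129 and wild-type bone marrow macrophages. Confirm that virus grows well enough in both to reveal inhibition.
3. Calculate log10(vehicle titer / treated titer) within each strain, because baselines differ, and test the genotype-by-treatment interaction.
4. If only wild-type cells respond, record "unresolved in vivo," because the mice may have given a false negative. If both respond, the failure is more credible.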